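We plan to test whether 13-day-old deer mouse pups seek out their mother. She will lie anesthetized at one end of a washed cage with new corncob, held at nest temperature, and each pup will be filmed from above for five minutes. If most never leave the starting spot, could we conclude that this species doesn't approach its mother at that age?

Most people would ask whether the pups were too cold to move, but your heating takes care of that.

I'd worry more about drawing a general negative from one stripped-down setting. A response that needs a background signal will seem absent wherever that signal is left out. One antifungal looks inactive against a yeast in room air yet inhibits it at the carbon dioxide level of tissue, possibly because the gas alters its membrane. Your counterpart to that gas is nest odor, so you could deny the pups an ability that they have.

Laboratory mouse pups of this age may mostly freeze on entirely clean bedding even with their mother there, probably because it is unfamiliar. For deer mice this is only a suspicion, so check it. Compare your floor with an even mix of 30 cc of the litter's own soiled bedding per 100 cc of clean corncob, renewed for each pup. If the clean floor is the obstacle, pups should set off on the mixture, and you should use it throughout.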